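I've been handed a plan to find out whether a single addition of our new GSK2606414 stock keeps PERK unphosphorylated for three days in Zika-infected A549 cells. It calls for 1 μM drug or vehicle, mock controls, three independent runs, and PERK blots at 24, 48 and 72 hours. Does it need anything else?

One inhibitor compared with vehicle makes me think about misplaced credit. If a drug touches two processes and both shape the measurement, the named target gets charged with both. Blocking one calcium channel type in a dendrite, for instance, can widen the voltage spike and admit extra calcium through others.

This drug has a second effect too. In these infected cells it partly reduces IRE1α phosphorylation at 48 and 72 hours, though not 24, and adjusting the dose doesn't avoid that. To assign a phenotype to PERK, I'd need phosphorylated and total IRE1α throughout, as the downstream markers fade.

However, I'm assigning no phenotype. I'm asking whether PERK stays unphosphorylated, and looking at PERK itself. Whatever IRE1α does, that answer stands.

The plan can run unchanged. I'll pass the stock if PERK's slower band appears with vehicle and is missing with drug at all three times.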